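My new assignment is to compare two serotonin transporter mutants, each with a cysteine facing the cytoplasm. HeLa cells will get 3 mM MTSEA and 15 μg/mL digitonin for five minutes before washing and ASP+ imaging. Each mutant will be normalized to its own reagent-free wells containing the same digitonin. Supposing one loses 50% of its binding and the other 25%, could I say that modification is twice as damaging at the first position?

Most people would ask about unequal expression, but normalizing each mutant to itself takes care of that. I am more concerned that I would be judging a treatment's effect without knowing how much of the target received it. Material behind a barrier can escape even a large excess of reagent. When complexes are purified from bacteria, lysozyme applied to whole cells probably misses some of the wall, and digestion is better done after detergent has exposed it.

For me, the obstacle is a partly opened plasma membrane. Each percentage is the fraction modified multiplied by the damage that modification does, so both could be underestimates. Both mutants might be entirely inactivated once modified, with one merely reacting faster in the little MTSEA that enters.

So I could not draw that conclusion. Millimolar MTSEA does not ensure full modification without adequate permeabilization. For each mutant, I will run 1 μM to 5 mM MTSEA at digitonin doses from zero to beyond 25 μg/mL, keeping matched reagent-free wells. I will take the lowest dose at which detergent limits neither mutant's inhibition, confirming that fluoxetine-sensitive membrane binding remains. I will compare the damage only once inhibition has also levelled off with MTSEA.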